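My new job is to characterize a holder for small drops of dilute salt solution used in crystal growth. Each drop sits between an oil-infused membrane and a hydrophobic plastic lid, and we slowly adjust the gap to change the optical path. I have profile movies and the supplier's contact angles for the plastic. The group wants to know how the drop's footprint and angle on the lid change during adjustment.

I cannot assume the supplier's angles still apply, or that arriving oil makes the lid slippery. Oil creeping along the drop may form a pinning ridge there. The membrane end would then do nearly all the sliding, while the lid's footprint stays almost fixed and its angle sweeps perhaps twice the dry range, without plateaus. I will track radius and angle at both ends. Since this is untested for our plastic, I will also cycle a sessile drop's volume on it before and after oil arrives, looking for a wider range.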